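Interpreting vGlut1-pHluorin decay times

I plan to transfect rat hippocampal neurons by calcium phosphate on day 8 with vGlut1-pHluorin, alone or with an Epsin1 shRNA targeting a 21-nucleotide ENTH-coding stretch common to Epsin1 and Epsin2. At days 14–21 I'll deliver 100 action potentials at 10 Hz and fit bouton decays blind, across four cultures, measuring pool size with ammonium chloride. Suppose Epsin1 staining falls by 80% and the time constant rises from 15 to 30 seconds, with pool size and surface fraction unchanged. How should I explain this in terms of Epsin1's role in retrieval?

The hairpin acts on any transcript carrying its target, and this 21-nucleotide stretch is also in Epsin2. Both proteins are expressed in brain and have overlapping functions as clathrin adaptors, so substantial Epsin2 depletion is expected. Epsin1 staining cannot reveal it. The doubled time constant could therefore reflect loss of Epsin1, Epsin2 or both, and even modest Epsin2 loss could matter if it normally compensates.

Hairpin expression can also burden microRNA processing and silence unintended transcripts, which a reporter-only control does not reproduce. This is less certain than the shared target, but warrants a non-targeting hairpin and rescue. Calcium phosphate and ammonium chloride are applied to both groups and are unlikely to explain the difference.

The result should be described as twofold slower post-stimulus recovery with an shRNA targeting both Epsin1 and Epsin2. It is consistent with epsins supporting vesicle retrieval, but does not establish a specific requirement for Epsin1. To make that attribution, measure Epsin2, repeat with hairpins unique to each paralogue, and rescue with each shRNA-resistant protein at near-native levels. Slowing with Epsin1-specific knockdown, reversed by Epsin1, would support the claim, whereas slowing only on combined depletion would indicate redundancy.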